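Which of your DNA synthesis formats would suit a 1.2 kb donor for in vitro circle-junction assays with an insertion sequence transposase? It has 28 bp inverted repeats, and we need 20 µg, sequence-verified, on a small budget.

I'm not a synthesis supplier, so I can't quote for a particular catalogue, but the format to ask for is a clonal, sequence-verified gene in a standard high-copy vector. Buy the smallest quantity and grow the 20 µg yourself. That gives you a renewable supply of donor to use supercoiled or linearised. Try both, cutting once in the backbone before adding protein, since supercoiling helps many transposases but can suppress junction formation by a copy-out/paste-in enzyme.

1. Include both inverted repeats with 30 to 50 bp of native flanking DNA, since flanks can affect joining. Add unique restriction sites outside these for linearising or swapping ends, and leave out an intact transposase gene so that junctions don't form during propagation.
2. Run the design through two or three vendors' online checkers. Repeats of 28 bp separated by about a kilobase are usually stable, but may trigger a complexity surcharge. Switch off codon optimisation, and allow roughly two to three weeks.
3. Transform a recA strain such as DH5α, checking that it carries no relative of your element. A midiprep from 50 to 100 ml should comfortably exceed 20 µg.
4. Confirm that prep by whole-plasmid sequencing, check on a gel that it is mostly supercoiled monomer, and save a glycerol stock. Dimers are worth avoiding because they complicate junction assays.

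A linear gene fragment is usually cheaper and faster, and is the better buy if you clone routinely and can spare a week. Fragments typically arrive as a microgram or less and aren't clonally verified, so clone it and sequence two or three colonies. If the repeats are rejected, order two pieces with one repeat each and assemble them.

Paying for the vendor's larger prep makes sense if time matters more than money or you can't grow bacteria. For linear donor, digest the plasmid, since PCR amplification can generate junction-like artefacts.

Before ordering, check whether 20 µg means total plasmid or the donor segment alone. In a 2.7 kb vector, 20 µg of insert requires about 65 µg of plasmid, before purification losses.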